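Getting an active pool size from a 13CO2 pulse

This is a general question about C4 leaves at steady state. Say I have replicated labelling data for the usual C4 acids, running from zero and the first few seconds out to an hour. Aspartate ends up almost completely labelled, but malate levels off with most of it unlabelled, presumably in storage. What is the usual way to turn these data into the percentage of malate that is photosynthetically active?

Best answer: Use the aspartate to tell you when the active malate would be fully labelled. Both are formed from oxaloacetate, so they should label at roughly the same pace, and aspartate has little inactive background.

Take every sample from 0 to 20 s, without averaging replicates. Put percent unlabelled aspartate on the x axis and percent unlabelled malate on the y axis, and fit a straight line. Your active percentage is 100 minus the y intercept. Subtract the intercept's confidence limits from 100 to get the interval, and refit for every species and condition.

It is tempting just to read off where malate levels out. However, becoming labelled within an hour does not show that a molecule was in the C4 cycle. Other malate probably labels over minutes, which makes that reading an upper limit and is also why late points stay out of the fit.

The regression can err too, reading low if malate turns over more slowly than aspartate. Reports from different labs are inconsistent, and the two estimates may sometimes be close, so calculate both on your own samples.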